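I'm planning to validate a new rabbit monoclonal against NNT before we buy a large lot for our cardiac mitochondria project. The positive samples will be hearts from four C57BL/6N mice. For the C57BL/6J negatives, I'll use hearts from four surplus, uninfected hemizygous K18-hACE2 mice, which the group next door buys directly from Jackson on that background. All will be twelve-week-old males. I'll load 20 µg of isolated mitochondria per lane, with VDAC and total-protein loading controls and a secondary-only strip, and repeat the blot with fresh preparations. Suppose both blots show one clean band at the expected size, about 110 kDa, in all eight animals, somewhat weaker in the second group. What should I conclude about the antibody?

A true C57BL/6J heart should contain no full-length NNT, because that substrain is homozygous for a deletion of exons 7 to 11. A somewhat weaker band at 110 kDa therefore cannot be explained as residual expression from the mutant gene. Either the antibody sees something else, or your second group is not null.

Your controls deal with most technical explanations. VDAC and total protein would expose unequal loading, and a blank secondary-only strip would exclude the secondary antibody. Spillover or a sample mix-up is unlikely to produce the same pattern twice with fresh preparations. Age and sex are matched, and there is no obvious way for human ACE2 expression to restore a deleted sequence.

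Cross-reaction with another mitochondrial protein remains possible. However, that protein would have to run at the same position as NNT and supply much of the signal in a tissue where NNT is abundant, while the antibody produced no other bands. That can happen, but it is enough of a coincidence to make me question the negatives.

Their Nnt status has only been inferred from a background label. The K18-hACE2 line was made on a mixed C57BL/6 and SJL background and then backcrossed, and an intact allele could have come from SJL or from any non-J B6 animals used along the way. Buying directly from Jackson rules out breeding accidents next door, but does not make these mice equivalent to stock 6J at every locus. One intact copy would give just what you describe, a clean band of the right size at reduced strength. Against that, repeated crossing to 6J should remove the allele, and all four mice would have to carry it. I consider this a serious possibility, but cannot be sure of it from the blot.

I would conclude that the antibody is neither validated nor shown to be nonspecific. Hold the order and genotype leftover tissue from all eight animals with a PCR that distinguishes intact from deleted Nnt. If the K18 mice are homozygous for the deletion, the band in them is off-target and you should reject the antibody. If they carry an intact copy, repeat the blot with stock C57BL/6J hearts, and buy the lot if the band disappears.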